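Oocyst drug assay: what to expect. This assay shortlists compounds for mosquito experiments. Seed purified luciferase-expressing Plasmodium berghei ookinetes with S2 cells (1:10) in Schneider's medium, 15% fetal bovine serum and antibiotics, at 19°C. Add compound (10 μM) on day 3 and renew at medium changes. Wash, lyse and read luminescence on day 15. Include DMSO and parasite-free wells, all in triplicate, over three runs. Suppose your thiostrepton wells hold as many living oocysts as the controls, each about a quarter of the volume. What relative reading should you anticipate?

Luminescence from a lysate measures the total luciferase in the well, so it reflects oocyst size as well as number. A growing oocyst multiplies its genome and expands its cytoplasm, and its reporter content should rise roughly in step. The same number of oocysts at a quarter of the volume therefore supplies about a quarter of the enzyme. Under the microscope the change will look milder, since their diameter will be about 63% of the control value.

Could an indirect readout in artificial culture be flattering the compound? To create a false hit, thiostrepton would have to dim the light while leaving growth intact. Here the oocysts really are smaller, washing removes most free compound before the enzyme reaction, and the S2 cells contribute no luciferase. The DMSO wells share the same culture conditions. Whether the effect carries over to an insect is what the subsequent mosquito experiments will test, and it has no bearing on the reading in this plate.

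Anticipate **roughly 25% of the DMSO signal**, or about 75% inhibition. Subtract the parasite-free background from both treated and control wells, calculate the ratio within each run, and then summarise the three runs. Expect some scatter, as luciferase per unit volume will not be perfectly constant. Record the result as reduced oocyst growth with unchanged survival, and put thiostrepton on the shortlist.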